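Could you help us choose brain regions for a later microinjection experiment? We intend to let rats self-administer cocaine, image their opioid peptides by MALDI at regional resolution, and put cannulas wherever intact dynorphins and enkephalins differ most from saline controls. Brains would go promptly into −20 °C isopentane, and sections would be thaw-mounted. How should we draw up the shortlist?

Change the tissue collection first, or good candidates could fall below detection. Your preparation leaves many intact peptides with a half to a sixth of the signal available after heat stabilization, probably through postmortem enzymatic cleavage. Some proenkephalin peptides drop out of the caudate-putamen entirely, even when freezing begins a minute after decapitation.

Treat each fresh brain at 95 °C in a heat stabilizer, using the same short delay for cocaine and saline animals. Then freeze it and store it at −80 °C. Choose your cannula sites from the group differences in those heated brains.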